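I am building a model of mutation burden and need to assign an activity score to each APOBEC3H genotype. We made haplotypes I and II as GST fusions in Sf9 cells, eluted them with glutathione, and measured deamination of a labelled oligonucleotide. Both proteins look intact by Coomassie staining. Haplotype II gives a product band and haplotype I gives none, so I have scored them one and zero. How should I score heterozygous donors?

Recheck that zero before scoring anyone. Elution from glutathione resin can leave insect-derived GST-haplotype I with no measurable activity, even when it worked while bound. Your model could end up treating a purification artefact as genetics.

Capture both haplotypes again, with an E56A catalytic mutant as the negative control, and assay the beads straight after washing. Combine 18 µL of 50% slurry in reaction buffer with 2 µL of 1 µM substrate, and mix for two hours at 37°C. Cleave the recovered DNA with uracil DNA glycosylase followed by alkali. From a denaturing gel, compute product/(product + remaining substrate) after background subtraction.

Compare reactions containing equal enzyme, judged by staining. Include a matched eluate from the same batch, since evidence for the loss is limited. Product from beads alone implicates elution.

Expect broadly similar activities per amount of protein. In human cells, however, haplotype I is roughly tenfold less abundant. Give your model separate terms for abundance and activity, and treat the bead values as approximate, since they are not kinetic constants.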